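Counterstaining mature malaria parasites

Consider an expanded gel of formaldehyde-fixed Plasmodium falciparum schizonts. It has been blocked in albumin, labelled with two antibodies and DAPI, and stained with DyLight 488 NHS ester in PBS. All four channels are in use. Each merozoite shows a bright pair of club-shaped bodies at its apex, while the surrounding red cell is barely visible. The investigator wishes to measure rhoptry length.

Such images arise because the ester couples to amines and, in plain PBS, accentuates densely packed protein. This becomes a drawback when cell or nuclear outlines are required, in which case the dye should be diluted in 3% bovine serum albumin in PBS.

Rhoptries, however, are themselves protein-dense, so the existing preparation suits the task. The earlier block does not alter that pattern. Trace each rhoptry from bulb to neck tip through the stack, and divide its length by the measured linear expansion factor. The faint host outline needs no correction.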